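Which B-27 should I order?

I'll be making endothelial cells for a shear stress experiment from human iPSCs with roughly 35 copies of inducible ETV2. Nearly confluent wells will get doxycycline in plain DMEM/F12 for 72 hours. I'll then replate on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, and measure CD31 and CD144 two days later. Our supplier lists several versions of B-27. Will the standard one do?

Yes, the standard one will do. It contains insulin, and the time to avoid that is during the three days of ETV2 induction, when adding insulin to plain DMEM/F12 lowers the CD31+CD144+ fraction. Your B-27 goes in only after those days are over, and it is a normal part of the expansion medium. With that sequence, you can expect about 99% purity and roughly four cells for each stem cell you started with. Order standard B-27, replate at about 30,000/cm², feed the following day, and carry on as you planned.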